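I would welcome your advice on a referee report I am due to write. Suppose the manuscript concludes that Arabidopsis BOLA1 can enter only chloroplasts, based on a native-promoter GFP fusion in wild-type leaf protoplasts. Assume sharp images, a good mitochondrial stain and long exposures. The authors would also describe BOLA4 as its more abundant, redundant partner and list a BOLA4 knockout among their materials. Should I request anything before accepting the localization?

Ask for the same fusion in BOLA4-knockout protoplasts beside wild type, plus a strong-promoter fusion in wild type. Native-promoter BOLA1-GFP looks confined to plastids in wild type even at saturating laser power, yet either change reveals mitochondrial signal. Long exposures therefore cannot justify "only chloroplasts."

Request matched settings, dye-only thresholds and the fraction of positive cells. These tests show where BOLA1 can go, while calling it a normal mitochondrial resident requires checking purified wild-type organelles. Recommend revision, with every location tied to the condition that revealed it.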